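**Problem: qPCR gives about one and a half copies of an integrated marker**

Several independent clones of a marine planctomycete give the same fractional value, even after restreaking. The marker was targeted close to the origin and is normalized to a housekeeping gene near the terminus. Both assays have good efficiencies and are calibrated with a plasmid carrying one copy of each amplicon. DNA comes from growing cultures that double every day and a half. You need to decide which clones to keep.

**Likely cause:** Ongoing replication enriches DNA near the origin, which can give this value from one copy. Slow growers are susceptible because their forks may also move slowly, so calculations using another species' fork speed cannot exclude it.

**Remedy:** Keep the clones for now. Requantify against a single-copy gene within 10 kb of the marker, outside the homology arms and vector, using a calibrator containing both amplicons. Test the explanation by measuring neighbor/housekeeping in wild type at the same growth stage. A similar elevation there, with marker/neighbor near 1, supports a single insertion.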